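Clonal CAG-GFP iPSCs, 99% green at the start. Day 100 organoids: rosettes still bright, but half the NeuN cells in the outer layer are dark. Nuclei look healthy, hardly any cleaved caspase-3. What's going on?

Most likely the transgene is being silenced as the neurons mature. CAG resists silencing better than CMV, but can still shut down in long differentiations, especially in lentiviral or multicopy random insertions, and sometimes even at AAVS1. This happens cell by cell, so a clonal line can become mosaic. Healthy nuclei and little caspase-3 argue against death.

The other good possibility is that the neurons are just dim. They have little cytoplasm around the nucleus, fixation weakens GFP, and an exposure set for packed rosettes can miss them. Less likely, your original 1% of negative cells expanded, but I'd then expect some dark rosettes too.

Start by staining with anti-GFP in far red alongside NeuN, exposing for the outer layer and using an unlabeled organoid for background. If the dark neurons are clearly positive, expression is merely low, and routine antibody staining solves it. If they stay negative, sort green and dark cells from a live organoid and run genomic qPCR and RT-qPCR for GFP. Retained DNA with little transcript means silencing. Missing DNA means transgene loss or contaminating cells, and calls for recloning.

If it is silencing, the organoids are probably fine for other readouts, but GFP-negative no longer means a cell came from elsewhere. That matters for mixing or grafting experiments, so use human nuclear antigen or STEM121 to identify cells in a rodent host. For live imaging of this batch, an AAV carrying a synapsin-driven reporter should label outer neurons in two to three weeks. I wouldn't try reactivation with HDAC inhibitors or 5-azacytidine, since they alter the biology you're studying.

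For future batches, use a sequence-verified CAG knock-in at AAVS1 or CLYBL, or a MAP2 knock-in reporter if you only need neurons. Compare two or three clones in a quick neuronal differentiation to weed out poor ones, then confirm the best at day 100, because brightness in iPSCs predicts little.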